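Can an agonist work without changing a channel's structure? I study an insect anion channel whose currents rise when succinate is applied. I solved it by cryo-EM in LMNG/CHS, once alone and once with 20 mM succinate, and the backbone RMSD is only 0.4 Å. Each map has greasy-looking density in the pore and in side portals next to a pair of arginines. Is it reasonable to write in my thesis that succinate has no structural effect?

You can claim only that you saw none with CHS present. CHS is cholesteryl hemisuccinate, so both samples contained a tethered version of your agonist. The sterol can anchor in a portal and present its succinate to those arginines, possibly locking in a lipid-blocked pore. Because it partitions into micelles, 20 mM free succinate need not outcompete it.

Check whether the portal density fits a sterol pointing at the arginines. Then, most importantly, repeat your purification with CHS excluded from the first detergent step and everything else unchanged. Image that material with and without agonist.

Also stop relying on RMSD, since blocked and cleared channels can have nearly the same fold. Run focused classification on the pore and portals in C1, meaning no symmetry, to the same depth for each dataset. Ask whether succinate produces classes that have lost the plug, and test any implicated residues by mutation and patch clamp.

I am extrapolating from one malate-responsive channel, although your portals make it plausible. If the CHS-free structures are no different, try a bilayer and voltage.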